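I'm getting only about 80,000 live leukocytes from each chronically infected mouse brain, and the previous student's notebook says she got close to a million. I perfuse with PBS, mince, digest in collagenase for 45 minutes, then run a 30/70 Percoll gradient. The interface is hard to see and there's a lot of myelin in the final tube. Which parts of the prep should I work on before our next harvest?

Work on the gradient first. Heavy myelin and an indistinct interface suggest that the layers are mixing or overloaded, trapping your cells in the debris.

- Check the Percoll. Make isotonic stock from nine parts Percoll and one part 10x PBS, then dilute to 30% and 70% with 1x buffer. Ask whether her percentages referred to this stock or to neat Percoll.
- Check the layering and spin. Use one brain per 15 ml tube, resuspend it in 10 ml of 30%, and slowly underlay 2 ml of 70%. Spin at 500 g for 30 minutes at room temperature with the brake off. Phenol red in just one layer makes the boundary easy to find.
- Change how you collect. Aspirate the myelin cap completely, then take 2 to 3 ml around the interface, even if you see no band. Dilute at least fivefold and spin at 500 g for 10 minutes, because residual Percoll stops cells pelleting.
- Then look at the digestion. Try 1 mg/ml collagenase D with 50 to 100 µg/ml DNase I, shaking at 37°C for 30 to 45 minutes in medium containing calcium and no EDTA. Triturate, press through a 70 µm strainer and rinse well.

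Before the real harvest, practise on a spare brain and count CD45-positive cells with beads before the gradient, then in the interface, myelin cap and pellet. A low starting count points to dissociation, many dead cells to harsh or slow handling, and a drop afterwards to the gradient.

I'd also try half of that brain in a single layer of 30 to 37% Percoll, spun at 700 g for 20 minutes without the brake. Myelin floats and leukocytes pellet, so there is no interface to find. Switch if it recovers more.

If recovery is good but totals stay low, compare your infection dose, time point and counting method with hers. Mostly microglia with few T cells would suggest a milder infection.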